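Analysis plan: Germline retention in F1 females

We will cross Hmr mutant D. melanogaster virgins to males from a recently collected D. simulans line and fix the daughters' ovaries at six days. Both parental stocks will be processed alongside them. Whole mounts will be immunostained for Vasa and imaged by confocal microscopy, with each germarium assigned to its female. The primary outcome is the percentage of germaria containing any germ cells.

From the germarium through stage 3, the only detectable Vasa in such hybrids can be the simulans protein, which the usual DSHB rat monoclonal does not bind. Scoring with that reagent would inflate germ cell loss.

Our outcome will therefore rest on a polyclonal accepted only after it stains germaria from each parental stock. Laser power and gain will be fixed using hybrid germaria, where we anticipate weak labeling.

Occupancy will be calculated as 100 × occupied germaria / all germaria scored. An empty call will also require that alpha-spectrin show no spectrosome or fusome, with Traffic jam identifying the somatic cells. We will state the antibody and ovary selection criteria, including the treatment of rudimentary ovaries.

Support for the expression delay is limited and may not extend to our line. A subset will thus receive both Vasa antibodies, and we will report the proportion of polyclonal-positive germaria that the monoclonal misses. Monoclonal negativity alone will never count as loss.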